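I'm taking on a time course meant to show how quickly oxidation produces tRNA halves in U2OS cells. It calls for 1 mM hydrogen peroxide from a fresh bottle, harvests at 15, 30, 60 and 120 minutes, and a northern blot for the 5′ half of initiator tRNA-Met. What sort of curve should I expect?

I'll be watching a product accumulate, and that depends on how fast it's made as well as how fast it's removed. Blocking removal achieves little while production is off, however promptly the block takes hold.

Production here means RNases coming off their inhibitor RNH1. Removal is probably resealing by the ligase RTCB, which oxidation inhibits. Peroxide can hit RTCB and leave the RNases bound, so I expect a nearly flat line, easily misread as oxidation being slow or irrelevant.

Arsenite would give a modest rise through release alone, but the antioxidant N-acetylcysteine (NAC) doesn't prevent it, so I couldn't call that curve oxidative. Menadione drives both events, and NAC wipes out its effect.

I'll keep the harvest times and use 100 µM menadione, expecting strong halves by two hours. At that endpoint I'll include vehicle, 5 mM NAC, and menadione plus NAC, with a non-thiol antioxidant as well in case NAC merely traps the drug. Given the conflicting results from other labs, I'll run peroxide alongside once and reprobe for precursor tRNA-Tyr fragments, which reveal stalled RTCB. Both treatments should give those, but only menadione should give abundant halves.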